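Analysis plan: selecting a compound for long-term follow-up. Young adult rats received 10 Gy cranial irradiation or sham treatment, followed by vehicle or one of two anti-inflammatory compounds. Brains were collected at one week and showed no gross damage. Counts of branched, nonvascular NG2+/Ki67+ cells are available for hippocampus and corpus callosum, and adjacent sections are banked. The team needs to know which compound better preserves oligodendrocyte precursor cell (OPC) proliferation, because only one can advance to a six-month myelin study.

These counts arise whenever a cycling cell labels for NG2, which both OPCs and branched microglia can do. Irradiation at this dose raises microglial division roughly eightfold. A compound that suppresses that response could therefore appear to harm OPCs and be wrongly rejected.

Ranking will wait until Iba1+ cells have been excluded. Banked sections from every arm will be colabeled for Ki67, NG2 and Iba1, and scored for labeling around each nucleus in confocal stacks with approximately 0.5 µm spacing. Iba1+ cells will be recorded as microglia/macrophages irrespective of NG2. Nonvascular NG2+/Iba1− cells will be presumptive OPCs, with PDGFRα expression verified on further sections.

Contamination, c, is the proportion of NG2+/Ki67+ cells expressing Iba1. Its size is unknown and will be measured per arm. Each compound-to-vehicle ratio will be multiplied by (1 − c_compound)/(1 − c_vehicle), and selection will use these corrected ratios.

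Both dividing populations will be tabulated per cubic millimeter by region. Whether new oligodendrocytes form remains a question for the follow-up.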